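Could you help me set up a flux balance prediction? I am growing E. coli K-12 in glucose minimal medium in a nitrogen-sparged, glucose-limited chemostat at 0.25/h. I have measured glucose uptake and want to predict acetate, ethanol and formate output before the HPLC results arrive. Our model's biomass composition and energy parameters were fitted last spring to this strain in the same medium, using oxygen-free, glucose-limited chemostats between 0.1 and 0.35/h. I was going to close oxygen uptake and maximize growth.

Rates like yours come from a steady state in which growth equals the dilution rate and fermentation supplies the ATP. The predicted products therefore depend heavily on the model's ATP maintenance demand.

That causes trouble when maintenance was fitted aerobically. The total is about 70 mmol/gDW/h in fast aerobic growth, against a nearly constant 20 anaerobically, so aerobic values must be replaced. Yours already come from oxygen-free cultures with the same strain, medium and limitation, and 0.25/h lies within the fitted range. Go ahead as you intended.

1. Keep both maintenance parameters as they are.
2. Close oxygen uptake and enter your measured glucose uptake.
3. Maximize growth and confirm that it comes out near 0.25/h.
4. Read off the three secretion fluxes.
5. When the HPLC results arrive, multiply each concentration in mmol/L by the dilution rate and divide by biomass in gDW/L.

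Maintenance estimates vary among labs, so compare those measured rates with the predictions as your routine check.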